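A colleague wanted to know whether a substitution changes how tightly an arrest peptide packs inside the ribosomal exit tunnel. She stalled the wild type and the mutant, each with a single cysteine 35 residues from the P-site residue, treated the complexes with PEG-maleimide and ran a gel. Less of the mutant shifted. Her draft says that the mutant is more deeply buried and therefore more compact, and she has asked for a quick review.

This conclusion could have the direction backwards. Position 35 may already be outside the tunnel in both chains, and labelling there levels off at a value peculiar to each construct. An extended chain can level off near a quarter while a compact one approaches half. Her weaker band may simply reflect a lower plateau. She needs to find where each chain becomes protected.

She should make single-cysteine versions of both constructs at about 20, 25, 30, 35, 40 and 45 residues from the P site, going further if either lacks a protected floor or an exposed plateau. All isolated complexes need identical treatment, such as 1 mM of 5 kDa PEG-maleimide for two hours on ice. After quenching and precipitating the peptidyl-tRNA, she should calculate f = shifted/(shifted + unshifted) from background-corrected bands.

The decisive step is to divide each f by that construct's own plateau and report the interval where the ratio crosses one half. A compact chain fits more residues into the tunnel, so its crossing lies at a higher residue number. Roughly 21–25 protected residues suggests extension, 26–30 an intermediate state and 31–35 compaction.

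Those ranges rest on one peptide, so she should run her own compact and extended references. The extended one could carry a compaction-blocking proline, or end just short of the complete arrest motif on mRNA lacking a stop codon. In the latter case, she must check that the complete motif held the same way keeps its boundary. She should also confirm that protected cysteines become labelled after RNase releases the chain, although fewer than half may shift.

Even the full scan cannot distinguish a tight local helix from diffuse compaction, and arrest needs its own assay because extended mutants can still stall. For now, her draft can say only that position 35 is less accessible in the mutant.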